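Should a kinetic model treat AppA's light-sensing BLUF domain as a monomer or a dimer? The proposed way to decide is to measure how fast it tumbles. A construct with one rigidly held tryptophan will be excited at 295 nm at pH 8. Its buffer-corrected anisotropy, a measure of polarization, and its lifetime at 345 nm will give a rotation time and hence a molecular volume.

The telling detail is the use of 295 and 345 nm with this particular domain, which emits substantially at those settings even when it has no tryptophan.

After buffer subtraction, the intensity is W + B, where W comes from the tryptophan and B from the rest of the preparation. Anisotropies average by intensity, so with f = B/(W + B),

r(measured) = (1 − f) r(W) + f r(B).

The rotation time is θ = τr/(r0 − r), where τ is the lifetime and r0 is the anisotropy without rotation. Volume is proportional to θ. Background can distort both r and τ, so it could blur the roughly twofold difference between monomer and dimer. The calculation therefore requires f to be negligible, which leads to these steps.

1. Estimate f. Measure buffer, the construct and a tryptophan-free variant at equal protein concentration, pH and settings. Divide the variant's buffer-corrected intensity by the construct's. If the ratio is negligible, calculate θ normally.
2. Otherwise, repurify the variant. If B disappears, suggesting contamination, purify both proteins that way and estimate f again.
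3. If B persists, record the variant's emission and 295 nm absorbance from about pH 6 to 9, within its folded range. Ionized tyrosine is the leading explanation, though unproven, and a reversible rise in both supports it. In that event, try a lower pH that permits function and remeasure f.
4. If B remains, avoid it by labelling the site with 7-azatryptophan. Grow E. coli that cannot synthesize tryptophan, wash three times and withhold tryptophan for 30 minutes at 30 °C. Supply the analogue for 15 minutes, cool to 18 °C for 30 minutes and induce with 0.8 mM IPTG.
5. Excite at 310 nm and detect at 380 nm, where only the labelled AppA domain gives a band. For lifetimes, 321 nm excitation works. Test activity and run unlabelled protein at both excitation wavelengths.

Then calculate θ from the label's own r, r0 and τ, and choose the model from that value.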